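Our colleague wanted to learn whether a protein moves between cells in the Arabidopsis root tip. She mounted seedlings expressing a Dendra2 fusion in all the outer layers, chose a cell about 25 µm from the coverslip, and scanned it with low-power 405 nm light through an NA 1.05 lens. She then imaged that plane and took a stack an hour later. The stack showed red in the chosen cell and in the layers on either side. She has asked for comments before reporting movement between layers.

The stack cannot establish movement, because 405 nm light converts Dendra2 throughout its cone. Those neighbors may have been red from the start.

She should repeat the marking with primed conversion, in which red light converts a short-lived state made by blue light. A standard confocal needs no beam-separating attachment for this, but she must change to about NA 1.30. Her present lens would leave a zone more than 10 µm thick, whereas the higher aperture should give roughly 4–8 µm within 50 µm of the glass.

She should set 473 nm to 2–4 µW and 635 nm to 1–2 mW at the sample, about 1:500. Both should scan simultaneously over a 4–5 µm circle inside the cell, at about 2 µs per pixel, for several seconds to a minute. A weak signal calls for more time, since more blue causes bleaching.

The expected thickness is based on gels, and roots may behave differently. She should therefore take a stack immediately with 559 nm excitation, keep only roots whose side views show one red cell, and check that they keep growing.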